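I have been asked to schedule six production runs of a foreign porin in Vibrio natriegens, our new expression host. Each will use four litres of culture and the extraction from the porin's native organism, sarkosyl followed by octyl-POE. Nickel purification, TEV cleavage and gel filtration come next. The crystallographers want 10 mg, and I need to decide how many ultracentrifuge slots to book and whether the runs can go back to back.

Every booking assumes that a selective wash will behave in new material as it did in the old. Such a wash can change the retained fraction as well as clean it, and if I process everything alike I'll have no way to see that.

For porins expressed in E. coli, sarkosyl can leave the target insoluble in a detergent that extracts it from untreated membranes, even when the native-host method is sound. That is known from just one protein, with no mechanism, so for Vibrio it is only a suspicion. If it applies, though, I would get six poor yields and probably take their consistency as proof of misfolding.

I'll book a pilot week and leave the production dates provisional. Small portions of one membrane preparation will go with or without sarkosyl into octyl-POE, 1% SB3-14 or 5% Elugent. That needs a spin for the wash, an overnight extraction at 4 °C, and an hour at 100,000 × g the next day. I'll blot equivalent amounts of the wash and all extracts and pellets. Good recovery after sarkosyl would let the original plan stand, while clearly better recovery without it would mean extracting total membranes directly. I'll also allow a night for trial digests, as SB3-14 can inactivate TEV. The six runs get firm dates once one detergent has passed both tests.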